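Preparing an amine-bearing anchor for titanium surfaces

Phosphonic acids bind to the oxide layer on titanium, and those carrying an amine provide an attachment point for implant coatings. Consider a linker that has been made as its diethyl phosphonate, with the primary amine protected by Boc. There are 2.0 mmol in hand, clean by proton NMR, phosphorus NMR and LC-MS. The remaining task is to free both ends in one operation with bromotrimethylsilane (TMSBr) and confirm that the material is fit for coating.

Run this deprotection with 3-mercaptopropyl silica and triethylamine already in the flask. Each diester releases two equivalents of ethyl bromide, which can alkylate the emerging amine even at room temperature. Omitting base is unreliable, since the anhydrous mixture may contain too little acid to keep the nitrogen protonated. Later evaporation cannot reverse the damage. With both additives present, the base presumably helps the thiol capture ethyl bromide as a filterable thioether. Base alone could make matters worse.

1. Weigh dry silica carrying three to four equivalents of thiol. The mass in grams is substrate mmol times equivalents, divided by loading in mmol/g. Here, three equivalents at 1.2 mmol/g require 5.0 g.
2. Under nitrogen, combine it with the linker, 6–8 mmol of triethylamine and enough dry acetonitrile for a mobile slurry.
3. Add about 16 mmol of TMSBr dropwise at 0 °C, then stir at room temperature.
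4. Follow quenched aliquots by LC-MS until Boc and both esters are gone, allowing roughly half a day to two days. Silica consumes some TMSBr, so add more if cleavage stalls.
5. Filter, rinse with acetonitrile and evaporate. Hydrolyze the silyl esters in aqueous methanol for an hour, and wash the silica with aqueous methanol to recover retained linker.
6. Remove triethylammonium salts by ion exchange or reversed-phase chromatography. Form the hydrochloride if water solubility is poor.

After desalting, look for material 28 mass units above the target. Ethyl methylene protons near 3.2 ppm indicate N-ethylation, whereas those near 3.9 ppm indicate monoester. Leftover triethylammonium imitates the former, and a single phosphorus peak does not prove purity. If alkylation persists, use more thiol and less time.

Support for this procedure is limited to piperidine phosphonic acids, and the amounts are starting points, so try a small portion first. The additives can be dropped if a portion run without them shows no alkylation.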